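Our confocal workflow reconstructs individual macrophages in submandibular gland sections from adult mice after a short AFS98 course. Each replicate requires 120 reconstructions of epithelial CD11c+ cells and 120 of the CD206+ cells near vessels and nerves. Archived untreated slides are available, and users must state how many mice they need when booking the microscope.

1. Count usable cells of each subset per mouse in age-matched slides, because the balance changes with age.
2. Initially assume that only 0.05–0.2 of each remains. CD11c+ cells are heavily depleted, but CD206+ cells persist in some labs and decline sharply in others. The cause is untested.
3. Pilot your exact dosing against isotype in a few mice, staining IBA1 with CD206. A shared developmental requirement for CSF1R does not guarantee equal responses to brief blockade, and IBA1 alone mostly reports the commoner subset.
4. Record absolute counts with matched sampling, because a surviving population gains percentage share without growing.
5. Divide the target times a safety factor by each treated yield, round up, and book for the larger result, since either subset can run short. With a factor of 1.5, hypothetical baselines of 900 and 300 at 0.1 retention require two and six mice, so book six pending the pilot.
6. Describe depletion as selective only when per-gland counts and images both support it, because sparing elsewhere may not carry over to our regimen.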